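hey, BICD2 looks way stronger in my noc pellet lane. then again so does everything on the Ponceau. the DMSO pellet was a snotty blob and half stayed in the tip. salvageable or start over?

Start over for the comparison. Losing half the DMSO pellet could explain the whole difference, and Ponceau normalisation can't reliably fix it because the lost material may differ from what you loaded. The snot is almost certainly genomic DNA, so digest it before pipetting.

1. Start with matched cell numbers, save 5 to 10% as input, and leave each pellet in its original tube after removing the supernatant.
2. Add about 50 µL of 20 mM Tris pH 8, 2 mM MgCl2 and EDTA-free protease inhibitors, with 25 to 50 U Benzonase. Flick and leave for 10 to 15 minutes at room temperature, until no longer stringy.
3. Add SDS sample buffer to the whole digest and heat. The order matters because SDS kills the nuclease. If you have no Benzonase, sonicate in sample buffer with three 5-second pulses.
4. Load equal cell equivalents of input, supernatant and pellet. Blot for lamin B1 or histone H3 to check recovery, and tubulin to check the noc worked.

If you still have the supernatants, run them, since a drop in soluble BICD2 would be a useful hint. A real increase is plausible, as noc enhances BICD2 at the nuclear envelope in G2 cells, so check by immunofluorescence if it survives the repeat.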